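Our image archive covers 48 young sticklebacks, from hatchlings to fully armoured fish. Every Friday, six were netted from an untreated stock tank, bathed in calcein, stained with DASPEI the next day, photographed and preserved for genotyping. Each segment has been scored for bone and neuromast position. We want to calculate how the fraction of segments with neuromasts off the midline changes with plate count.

A neuromast is scored only if it exists and takes up dye, so the observed fraction is roughly the true fraction multiplied by the detection probability. Restaining a stickleback with DASPEI reportedly lowers that probability, making development look delayed. Labs' results are mixed, so anyone restaining should check against stage-matched, newly stained siblings.

Here, each fish came from untreated stock and was preserved after one session. Earlier exposure therefore cannot affect detection. Calculate as usual: for each fish, divide segments with off-midline neuromasts by segments scored, and plot against plate count.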